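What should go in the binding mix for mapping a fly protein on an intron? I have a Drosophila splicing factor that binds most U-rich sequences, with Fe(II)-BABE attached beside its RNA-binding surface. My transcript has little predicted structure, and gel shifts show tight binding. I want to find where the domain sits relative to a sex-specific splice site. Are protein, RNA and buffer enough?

Try adding 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, with 0.9–1.2 µM conjugate for 0.1 µM RNA. In buffer alone, your factor can settle on incidental U-rich patches and cut there too. Extract does scavenge radicals, but its proteins probably mask those patches, so the real site can stand out better. The evidence is slim, so test both mixes. Divide normalized band intensities by those from mock-conjugated cysteine-free protein in the matching mix, and keep whichever reproducibly gives higher ratios.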